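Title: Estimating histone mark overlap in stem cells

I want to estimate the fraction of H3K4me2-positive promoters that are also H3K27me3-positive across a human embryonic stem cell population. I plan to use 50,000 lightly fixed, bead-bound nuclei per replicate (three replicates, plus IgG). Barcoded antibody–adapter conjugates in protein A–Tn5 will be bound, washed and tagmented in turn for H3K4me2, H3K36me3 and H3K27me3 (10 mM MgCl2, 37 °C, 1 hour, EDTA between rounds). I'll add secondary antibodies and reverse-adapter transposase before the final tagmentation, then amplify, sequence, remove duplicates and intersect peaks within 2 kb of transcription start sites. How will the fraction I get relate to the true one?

Let's draw a promoter carrying both marks and follow it through the rounds. H3K4me2 goes first, so its transposase inserts adapters nearby and stays bound. Could that leave too little accessible DNA for H3K27me3 two rounds later? On an individual nucleosome it could, and we would then undercount overlap.

But we are calling peaks from roughly 100,000 copies of each promoter per replicate. To lose a solid peak, we would have to block most of those copies across most of the marked region. Tagmentation is incomplete, and H3K27me3 at these promoters usually extends over kilobases, beyond the nucleosomes richest in H3K4me2. Our window of 2 kb on either side captures those flanks. H3K36me3 lies mainly in transcribed gene bodies, so it adds little competition. We might lose some reads and a few marginal peaks, but most calls should survive.

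Could we instead create overlap, with leftover H3K4me2 transposase firing in later rounds? It still carries its own barcode, so those insertions are assigned to the right mark. False overlap would require substantial exchange of conjugates between antibodies, which preassembly and washing limit. Strongly active housekeeping promoters give us a convenient check, because they should show little H3K27me3.

So we should expect a fraction close to the true population-level overlap, perhaps slightly low because weak H3K27me3 domains miss the peak threshold. Sequential tagmentation is unlikely to distort it substantially, and we can proceed as planned, using broad peak calling for H3K27me3 against IgG. The number describes promoters enriched for both marks across the culture, which is what we asked, although it does not establish that both marks occupy the same allele in one cell.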